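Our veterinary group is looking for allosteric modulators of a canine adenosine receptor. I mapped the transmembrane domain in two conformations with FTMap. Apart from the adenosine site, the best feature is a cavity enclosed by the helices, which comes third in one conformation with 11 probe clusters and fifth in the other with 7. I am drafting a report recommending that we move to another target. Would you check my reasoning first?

That cavity belongs on your shortlist. Its counts look poor against the 16-cluster standard for soluble proteins, but GPCR interior sites with similar counts can bind potent ligands, probably scoring low partly because other pockets compete for probes.

Judge by position within each map. Run FTSite on both conformations too, and keep whatever either program places in its top three even once. For near misses, total the adjacent hot spots in the same cavity and rank again. Your third-place result already warrants follow-up, although only experiments can establish binding.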